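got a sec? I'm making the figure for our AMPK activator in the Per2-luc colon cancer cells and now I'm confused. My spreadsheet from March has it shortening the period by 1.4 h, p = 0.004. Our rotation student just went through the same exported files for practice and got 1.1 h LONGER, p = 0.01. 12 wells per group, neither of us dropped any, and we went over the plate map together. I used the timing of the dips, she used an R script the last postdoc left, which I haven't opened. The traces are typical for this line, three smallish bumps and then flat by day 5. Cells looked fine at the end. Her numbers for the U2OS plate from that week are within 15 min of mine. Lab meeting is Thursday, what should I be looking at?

My best bet is that you both calculated correctly, and these traces are too weak to give a stable period. With three small bumps, changes in shape or baseline move dips, peaks and fitted curves differently. Shifting the last of three dips by 2 h changes your period by 1 h. Replicate wells can share that bias, giving small p-values in either direction. The U2OS agreement fits, since strong rhythms tolerate either method. I wouldn't trust either sign yet.

First, open the script and check the estimator, time window, detrending, damping term and period limits. Confirm that you both subtract vehicle from treated, too. R orders groups alphabetically by default, so different labels could flip the sign on just this plate. Then plot raw and detrended traces for both groups, with your dips and her fits or markers on top. Look for drug-dependent drift and fits that miss the bumps. Compare absolute periods well by well to see which group you disagree on.

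Next, test rhythmicity, since barely rhythmic vehicle wells make a poor reference. On identically detrended data over the same window, roughly 24 to 96 h, estimate each well's period five ways: a damped cosine fit and the intervals between peaks, dips, rising mean-crossings and falling mean-crossings. Compare groups separately for each, correcting for multiple tests, because averaging hides contradictions. A real period change makes treated and vehicle drift further apart each cycle on every marker, while a constant offset suggests a phase shift. If there's time, give the methods simulated traces with one fixed period but each group's drift and damping, and see which invents a difference.

For Thursday, show the traces and all five differences. If the directions agree, give the range. An effect in only one is tentative. If significant effects still oppose each other, call the period effect unresolved. Report any change in amplitude or damping that holds in both the fits and the peak-to-dip heights. To settle it, try a Bmal1-luc reporter in the colon line, or aim for more cycles by comparing dexamethasone, forskolin and serum shock synchronization. A dose series in U2OS would help too, though the lines may respond differently.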